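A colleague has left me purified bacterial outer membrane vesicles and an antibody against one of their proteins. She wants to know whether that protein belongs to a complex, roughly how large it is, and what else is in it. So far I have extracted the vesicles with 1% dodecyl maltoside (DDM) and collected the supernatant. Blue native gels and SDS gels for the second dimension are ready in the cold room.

Her answer depends on seeing distinct spots in one vertical line. Direct loading could give me horizontal smears instead, possibly from excess lipid. Once solubilised, that lipid is unlikely to come out in another spin or on a desalting column. My main precaution will be washing by ultrafiltration, with everything kept cold.

First, I will put aside untreated extract as a reference.

Second, I will find a regenerated cellulose unit rated at 100 kDa. A lower cutoff would trap the roughly 70 kDa DDM micelles with my complexes.

Third, I will add 1.8 ml of native sample buffer containing 0.5% DDM to 200 µl of extract.

Fourth, I will spin at around 3,000 × g until 200 µl remains, stopping often to mix gently. Both the speed and the dilution are starting points.

Fifth, I will repeat the cycle on a portion using 0.1% DDM, and test the filtrates with her antibody because small proteins can escape.

Sixth, I will measure protein afresh and add Coomassie G-250 at the last moment, aiming for a quarter of the detergent concentration. At nominally 0.5% DDM, 20 µl needs 0.5 µl of 5% stock.

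This approach rests on the appearance of gels from one Bacteroidetes species, without lipid measurements. I will therefore run equal amounts of unwashed, once-washed and twice-washed protein and choose the fewest washes that give compact spots, even if that is none. New subcomplexes would warn me of dissociation. Any mass read against soluble standards will be approximate.

If streaking persists or the complex is scarce, I can scale up to a glycerol gradient containing detergent. That means layering 3 ml over 9 ml of equal 33%, 40%, 60% and 70% (w/v) steps and spinning in an SW40 Ti at 40,000 rpm for about 46 hours at 8 °C. I would collect 0.5 ml fractions and run those with the most target.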